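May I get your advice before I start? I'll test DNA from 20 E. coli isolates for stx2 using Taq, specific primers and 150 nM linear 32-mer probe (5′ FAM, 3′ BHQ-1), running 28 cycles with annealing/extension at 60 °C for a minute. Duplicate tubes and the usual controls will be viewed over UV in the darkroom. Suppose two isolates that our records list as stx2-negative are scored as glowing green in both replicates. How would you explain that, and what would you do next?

The first thing I notice is that FAM and BHQ-1 sit 32 bases apart with no stem holding them together. Quenching will be incomplete, so intact probe could give some green background. Could that account for your two isolates? Every tube contains the same 150 nM probe, so the background would also appear in the no-template control and the other negatives. It wouldn't pick out the same two isolates in both replicates. If everything glowed alike you couldn't score the run, but your controls would show that immediately. Provided these two are clearly brighter than the negative controls, I'd set that explanation aside.

Extra fluorescence points to Taq cleaving probe bound to its target, so the likeliest explanation is that those two DNA preparations contain stx2. The records may come from an older assay that missed a subtype, or from a toxin test that missed a poorly expressed gene. Alternatively, the stocks could be mixed or mislabelled, or the extracts contaminated, and duplicates from one extract would share that error.

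I'd run the products on a gel, away from the PCR setup area, and look for the expected band. Then I'd restreak both isolates, extract fresh DNA from single colonies alongside an extraction blank, and repeat, confirming with a second primer pair or sequencing. If they stay positive, correct the records. Meanwhile, handle both as presumptive Shiga toxin-producing E. coli.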